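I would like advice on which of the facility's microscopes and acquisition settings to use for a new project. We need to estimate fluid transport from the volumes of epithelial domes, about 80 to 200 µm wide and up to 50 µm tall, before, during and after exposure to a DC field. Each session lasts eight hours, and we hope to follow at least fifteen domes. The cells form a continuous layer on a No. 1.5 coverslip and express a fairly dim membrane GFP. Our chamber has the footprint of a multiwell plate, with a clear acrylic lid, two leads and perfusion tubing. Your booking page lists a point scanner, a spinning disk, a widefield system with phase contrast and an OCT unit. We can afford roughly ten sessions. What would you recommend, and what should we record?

Use the spinning disk, which is fast and gentle enough for dim GFP over eight hours. I'd start with:

- A 20x/0.75 air objective, hardware autofocus and incubation at 37 °C.
- Low 488 nm power, 100 to 200 ms exposures and 2x2 binning.
- Stacks spanning 80 µm in 1 µm steps, at fifteen positions every ten minutes.

Include the surrounding monolayer and estimate transport only where it barely moves, because field-driven migration can deflate domes that would otherwise swell.

Record two hours of baseline, and log current, temperature, flow, field direction and switching times. Calculate flux as volume change per unit time and dome area, correcting axial distances for refractive mismatch (roughly 1.33 to 1.4 times).

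Spend one session checking chamber fit, tubing drag, bleaching and migration, then run four field and four sham sessions, keeping one spare. If the layer migrates, titrate the PI3K inhibitor LY294002 to stall it (about 25 µM for MDCK), treating shams too since it may affect transport. If GFP proves too dim, try OCT, provided it resolves a few microns through your chamber.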